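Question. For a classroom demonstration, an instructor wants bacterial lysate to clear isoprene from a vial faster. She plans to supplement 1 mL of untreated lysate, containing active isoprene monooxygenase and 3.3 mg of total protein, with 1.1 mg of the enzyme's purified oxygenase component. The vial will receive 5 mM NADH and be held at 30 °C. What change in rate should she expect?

Model answer. One component rises while everything that it works with stays fixed. Newcomers can then occupy something that the existing process needs. Likewise, a second substrate expected to speed drug export through the transporter OCT1 can slow it, possibly by occupying the transporter's inner face.

Here the added oxygenase probably ties up the lysate's scarce partners, especially coupling protein. She should expect slower uptake, perhaps half the original rate or less, even from perfectly good enzyme.

To speed the reaction, she should add ferredoxin and coupling protein equimolar with the oxygenase. To verify the oxygenase itself, she should titrate it into propyne-inactivated lysate around 0.1 mg per mg of lysate protein, because 0.25 can already make it look inactive.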